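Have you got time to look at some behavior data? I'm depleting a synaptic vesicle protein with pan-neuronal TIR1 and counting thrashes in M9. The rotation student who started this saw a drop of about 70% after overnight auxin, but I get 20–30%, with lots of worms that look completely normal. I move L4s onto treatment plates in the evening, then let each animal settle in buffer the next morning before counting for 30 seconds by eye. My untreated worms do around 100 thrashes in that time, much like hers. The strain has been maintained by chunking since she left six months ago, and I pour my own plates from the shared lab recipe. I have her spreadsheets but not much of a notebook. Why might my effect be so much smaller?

My best bet is that the strain has changed. Tagged synaptic proteins and background degradation by TIR1 can both cost some fitness, so six months of chunking favors animals that have lost or silenced TIR1, or any stray wild types. If TIR1 is on an extrachromosomal array, loss is especially likely. That would explain why many worms look completely normal.

Plot your individual counts beside hers. One group near 30 thrashes and another near 100 suggests a mixed population, whereas everything shifting to 70 or 80 suggests weak dosing. Then thaw the earliest freeze, let it grow well fed for two or three generations, and test it beside your stock on the same plates. If the thaw responds, switch to it, freeze plenty, and rethaw every couple of months. Without a freeze, single out 10 to 20 untreated worms, test their progeny, and keep a line that responds uniformly. Genotype both the degron and TIR1, and check any fluorescent marker on TIR1, since PCR won't reveal silencing.

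If both stocks respond weakly, suspect the plates. She may have used a different compound or dose from the shared recipe, which is worth a message. Pour fresh plates at 1 and 4 mM, adding auxin once the agar is about 55°C, store them cold and dark, and use them within a month. Keep lawns thin and consistent, and check the batch with a degron strain known to work. If the effect stays small, compare IAA and K-NAA at 4 mM with matched solvent controls. Either can give the stronger developmental phenotype, depending on the target, and the same might hold for thrashing.

Exposure time comes next, because overnight could mean 12 hours or 20, and protein already at synapses may clear slowly. Compare 16 and 24 hours, and fall back on treating from L1 if developmental effects are acceptable.

Your matching untreated counts make a difference in counting unlikely, but impaired worms can change pace as they swim, so fix the settling time at one minute. Film about 20 per condition and score blind, choosing worms from all over the plate, as it's easy to favor the ones that move.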